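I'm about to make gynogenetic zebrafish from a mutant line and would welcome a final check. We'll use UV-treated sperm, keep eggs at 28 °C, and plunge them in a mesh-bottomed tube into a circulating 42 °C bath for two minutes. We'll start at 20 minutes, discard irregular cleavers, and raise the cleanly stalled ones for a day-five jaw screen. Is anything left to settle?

People usually fret about sluggish heating, but your mesh tube and circulating bath give a sharp pulse.

I'd look instead at the reliance on a tidy early response as a ticket to normal development. A treatment can do its job at several stages and leave delayed damage at some of them, so even a small offset in timing can matter.

Your pulse begins just as mitosis does. Expect many of the embryos you keep to become abnormal anyway, which shrinks the screen and could be mistaken for mutant phenotypes.

Move your default to 18 minutes. Embryos cope best with heat in the narrow interval, about two minutes long, when pronuclear fusion is ending and prophase has yet to start. We can't explain this, and sorting won't detect it. Your fish may run slightly early or late, so fix unheated eggs every two minutes from 10 to 30 and stain DNA, α-tubulin and γ-tubulin. Shock siblings around the end of fusion, and choose by one-day appearance and later swim bladder inflation.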